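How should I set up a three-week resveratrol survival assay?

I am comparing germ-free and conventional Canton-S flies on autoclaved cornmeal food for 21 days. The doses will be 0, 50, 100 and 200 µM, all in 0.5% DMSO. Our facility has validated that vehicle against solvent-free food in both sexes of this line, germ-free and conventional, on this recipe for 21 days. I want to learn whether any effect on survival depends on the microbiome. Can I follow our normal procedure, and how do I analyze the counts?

Yes, keep your normal procedure and your 0.5% DMSO.

The time to change a vehicle is when its safety is known only from conventional flies. Those animals may tolerate 2.5% DMSO while germ-free adults die from it, and adding a solvent-free group merely tells you afterward why the dose series is unusable. In that position, you would design around 0.25% or less and pilot it first. Your vehicle, however, has already been validated in the same germ-free line, on the same food, for the same duration, so you can proceed with these steps.

1. Divide each final dose by the solvent fraction, 0.005. Your stocks will be 10, 20 and 40 mM in DMSO.

2. Make sure the 40 mM stock has dissolved completely, then sterilize the stocks through a DMSO-compatible filter. Protect them from light.

3. Mix 500 µL of stock into each 100 mL of sterile food once it has cooled but before it sets. Use 500 µL of sterile DMSO for the zero dose, and prepare some solvent-free food as a routine check.

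4. Assign age-matched flies from both microbial conditions to replicate vials of every food, housing males and females separately.

5. Count deaths daily and transfer all groups on the same schedule. Confirm that the germ-free flies remain sterile.

6. Check that vehicle survival tracks solvent-free survival within each condition, as you expect it to.

7. Estimate the effect of each dose against the vehicle group of the same sex and microbial condition. Then compare those effects, for example through a dose-by-microbiome interaction in a survival model that accounts for shared vials.

Your validation covers the experiment you describe. If you later change the diet, extend the assay or add recolonized flies, test the vehicle for that new condition, since restoring bacteria does not guarantee tolerance.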